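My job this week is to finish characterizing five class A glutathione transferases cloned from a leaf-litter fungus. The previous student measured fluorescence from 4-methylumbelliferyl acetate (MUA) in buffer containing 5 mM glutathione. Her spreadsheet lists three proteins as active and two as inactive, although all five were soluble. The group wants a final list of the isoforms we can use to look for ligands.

Normally I would score activity with glutathione present, as she did, but that misses any isoform that glutathione suppresses. Fungal class A enzymes can turn MUA over unaided. Glutathione speeds some up and silences others, probably because the two binding sites overlap. Her rejects could be good ligand reporters.

I'll retest all five at 2 µM with 200 µM MUA in 30 mM Tris-HCl, pH 8.0, at both zero and 5 mM glutathione. The thiol attacks the ester too, so I need separate enzyme-free blanks. I'll read every minute for an hour, exciting at 355 nm and collecting at 460 nm. Each unaided turnover takes minutes to half an hour, so I mustn't skimp on protein.

Anything clearly outrunning its own blank in either condition goes on the list, and ligand inhibition will be measured without glutathione.

This behavior is known from few fungi, so I should verify ours. I'll assay a mock purification, confirm that product exceeds enzyme, and titrate glutathione to see whether apparent suppression is just a higher background.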